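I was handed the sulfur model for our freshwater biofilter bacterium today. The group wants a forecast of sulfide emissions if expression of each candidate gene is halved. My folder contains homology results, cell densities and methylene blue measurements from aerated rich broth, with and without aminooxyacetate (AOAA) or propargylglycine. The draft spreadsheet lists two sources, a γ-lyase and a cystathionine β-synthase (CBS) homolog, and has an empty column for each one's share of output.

Before assigning shares, I need each enzyme's sign. That CBS homolog could well be CysK, which spends sulfide making cysteine. If I enter it as a source, I will forecast lower emissions from a change that could raise them.

I'll check its annotated reaction, then rewrite the model as net release = production − consumption. CysK needs pyridoxal phosphate, so I would expect even 50 μM AOAA to increase release while the γ-lyase keeps working. Rich broth is no reason to set consumption to zero.

Next I'll divide sulfide by cell density and subtract untreated from treated values. A positive AOAA difference provisionally belongs under blocked consumption. It won't give me the whole sink, because inhibition may be partial or reach the producer too.

This behavior is known from one species, with the target inferred, so I'll request a cysK deletion, its complement and an AOAA-treated mutant. I'm looking for a rise, a reversal and little extra effect, respectively. If those hold, I'll model reduced expression as weakened consumption and give a range, since flux needn't track expression proportionally.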